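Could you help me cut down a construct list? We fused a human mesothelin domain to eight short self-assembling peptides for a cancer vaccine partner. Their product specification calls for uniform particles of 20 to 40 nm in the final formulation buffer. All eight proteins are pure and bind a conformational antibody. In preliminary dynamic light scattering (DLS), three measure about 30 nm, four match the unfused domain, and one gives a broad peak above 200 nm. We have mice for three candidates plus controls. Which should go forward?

Take the three 30 nm constructs forward, once you have confirmed their size.

Sizing can mislead when the only goal is a stronger immune response, because a peptide fusion can look monomeric and still be much more immunogenic than unfused antigen. Your partner, however, requires a defined particle. Size is itself a property you must deliver, and a construct that stays monomeric in the formulation would fail the specification whatever titers it raised. The usual size screen is therefore right.

1. Exchange all eight proteins and the unfused domain into the final buffer at the intended product concentration. Assembly can depend on both conditions.

2. Repeat DLS in triplicate, recording diameter and polydispersity. Inspect both intensity and volume distributions, since a little large material can dominate the scattering.

3. Run size exclusion with multi-angle light scattering on a column suited to particles this large. Divide the particle's molar mass by that of one fusion chain to estimate the subunit count. Record the fraction of protein in the particle peak and the total recovery.

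4. Examine the passing samples by negative-stain electron microscopy to distinguish regular particles from clumps of similar diameter.

5. Drop constructs that remain monomeric, aggregate or fall outside 20 to 40 nm. Confirm that the others give adequate yield, keep their antibody binding, and hold their size after storage and in a second batch.

6. Immunize with the survivors alongside unfused antigen of identical domain boundaries, matching antigen dose and adjuvant. Measure mesothelin titers, antibody function and titers against each scaffold.

If the preliminary readings hold, your three groups are filled. You need not reserve animals for the four monomeric constructs.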